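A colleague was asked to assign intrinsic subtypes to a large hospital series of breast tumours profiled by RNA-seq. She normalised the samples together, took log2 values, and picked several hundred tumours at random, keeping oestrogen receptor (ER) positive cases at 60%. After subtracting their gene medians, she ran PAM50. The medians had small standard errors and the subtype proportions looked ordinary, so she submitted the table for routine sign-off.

The table needs one more round of centring. Precise medians do not guarantee stable labels, because subtypes overlap and a tiny shift can reverse a tumour's top two correlations. An equally large, equally ER-matched subset would probably relabel around 5% of these patients. I recommend the following revision, of which steps 3 to 5 matter most.

1. Confirm that the series has representative hormone receptor and HER2 status and contains every major subtype.
2. Keep the present calls as a starting point. The initial median reference needs at least 50–100 tumours, which hers exceeds.
3. Across the entire series, compute each gene's mean log2 expression separately for each starting subtype.
4. For gene g and K subtypes, set reference(g) = [mean(g,1) + … + mean(g,K)] / K. Drop Normal-like from this average if it is sparse or missing in some runs. Equal weighting prevents common subtypes from dominating, and using every tumour leaves the initial draw little influence.
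5. Subtract this reference from the original, uncentred log2 values, and give each tumour the subtype whose centroid has the highest Spearman correlation.
6. Run the whole procedure from about ten random subsets, and calculate the fraction of matching calls for each pair of runs. Around 99% is a reasonable expectation for RNA-seq. Flag tumours that still switch or have two nearly equal top correlations.
7. Store the reference. It can serve for single samples or cohorts without ER status, provided that quantification and normalisation match. A reference from RSEM values should not be applied to FPKM data.

Her report should claim only that the labels are reproducible within this series, since stability does not prove biological correctness. They may differ from any published calls, which depend on their own reference. Evidence that they predict outcome better is limited and retrospective.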